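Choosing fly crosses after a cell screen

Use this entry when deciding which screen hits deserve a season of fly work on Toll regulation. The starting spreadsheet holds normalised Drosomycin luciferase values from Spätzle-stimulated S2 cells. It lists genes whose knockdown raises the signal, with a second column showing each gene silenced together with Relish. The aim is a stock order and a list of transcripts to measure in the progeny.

1. Keep hits whose increase disappears with Relish dsRNA. Filing them under Imd could discard real Toll regulators, because this reporter can need both Relish and Dorsal while upstream Imd components are dispensable.
2. Verify that pattern locally, as it has not held in every lab. Compare single Relish, Dorsal, MyD88, Imd and Kenny knockdowns with induced and uninduced GFP dsRNA wells. Confirm that the Imd and Kenny reagents suppress Attacin A induction by heat-killed E. coli.
3. Repeat the double knockdowns with MyD88 and, separately, Imd, since these adaptors distinguish the pathways. Express each reporter-to-normaliser ratio as a percentage of the induced GFP ratio.
4. Order stocks first for hits whose increase needs MyD88 but survives loss of Imd. Do not assume they act above MyD88, because a downstream inhibitor may restrain basal signalling from it.
5. Measure several targets, including Drosomycin, Attacin A and Diptericin, in infected and uninfected progeny. One knockdown can move targets in opposite directions.
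6. Choose adult controls afresh. Dif is the main Toll effector there, so the cell requirement should not be carried over.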